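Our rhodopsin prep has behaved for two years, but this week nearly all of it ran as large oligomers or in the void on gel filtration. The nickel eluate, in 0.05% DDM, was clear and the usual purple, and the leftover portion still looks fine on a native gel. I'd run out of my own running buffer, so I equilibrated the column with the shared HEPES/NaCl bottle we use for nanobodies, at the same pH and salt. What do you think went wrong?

The nanobody buffer almost certainly had no detergent in it. On the column, DDM fell below its CMC (about 0.009%) and was stripped from the rhodopsin, which then aggregated. That fits with the leftover eluate still being fine.

1. Make fresh running buffer with your usual DDM concentration, or 0.03 to 0.05%.
2. Clean the column, since some protein probably stuck. Use water, 0.5 M NaOH if the resin allows it, and water again.
3. Equilibrate with at least two column volumes of the new buffer.
4. Spin the leftover eluate at 20,000 g for ten minutes and inject a small portion. If the usual peak returns, you have your answer and can run the rest.

If it still runs large with DDM present, try another aliquot on a different column. A normal peak there points to a fouled or channeled column, while a second void peak means the eluate has deteriorated and you need a fresh prep.

I wouldn't count on the void fractions, as this aggregation rarely reverses. If they are still purple and you need the material, add 1% DDM, mix overnight at 4 °C in the dark, spin and rerun. Keep only what elutes at the usual volume with your normal ratio of 280 nm to retinal absorbance.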